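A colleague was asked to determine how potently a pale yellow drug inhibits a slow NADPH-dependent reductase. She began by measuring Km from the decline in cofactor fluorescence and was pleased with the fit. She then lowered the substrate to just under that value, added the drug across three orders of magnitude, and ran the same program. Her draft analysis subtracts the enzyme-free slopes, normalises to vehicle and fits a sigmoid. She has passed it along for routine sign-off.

I would hold the sign-off until she compares the raw inhibited slopes with their blanks. The Km shows that the assay works without drug. She has since reduced a small rate twice, by limiting substrate and by inhibiting, and a yellow compound may dim NADPH as well. Under those conditions blanks can decline faster than complete mixtures, and subtraction yields anything from negative activity to apparent stimulation.

Two repairs will be tempting. Calibrating NADPH at each drug level changes the size of a net rate but never its sign. Using more enzyme helps only while its concentration stays well below the IC50. Unless her inhibited slopes stand well clear of the blanks, she should measure the product, which has almost no background, as follows.

1. Establish that the substrate yields a single product, and find how long its formation stays linear.
2. Set up the doses in triplicate, alongside vehicle controls and drug-containing mixtures without enzyme.
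3. Prewarm, start with substrate slightly below Km, and end every reaction with cold acetonitrile after the same time within that linear period.
4. Add an internal standard and pellet the protein. For GC-MS, extract, dry and derivatise as the product requires.
5. Separate product from substrate chromatographically and quantify it by mass spectrometry. Use product/internal-standard area ratios, authentic standards and 1/x weighting, with a quantification limit at a signal-to-noise ratio of 10.
6. Check that the enzyme-free mixtures contain no product. Compute v = [product]/time and express it as a percentage of the vehicle rate.
7. Estimate IC50 and the slope factor h from activity = 100/[1 + ([I]/IC50)^h].

How widely this failure occurs across enzymes and drugs is not established. She can settle it for her own pair by leaving the reader running during the incubation and analysing those same wells for product.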